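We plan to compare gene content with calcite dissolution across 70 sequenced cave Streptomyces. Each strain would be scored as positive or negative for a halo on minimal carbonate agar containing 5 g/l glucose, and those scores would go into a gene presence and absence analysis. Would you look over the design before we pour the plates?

Change the plate first, because every association depends on it. Glucose suppresses dissolution by many cave Streptomyces on minimal agar. Your design could put most dissolvers in the negative group, making relevant genes appear unrelated to the trait.

Define the main phenotype on minimal agar containing 2 g/l CaCO₃ without added sugar. Spot each strain in duplicate, include uninoculated plates, and score halos and growth separately after 4 weeks at 28°C. Treat failure to grow as missing data.

Keep your 5 g/l glucose recipe as a matched second plate. Around one strain in ten clears only with the sugar, and you don't want those misclassified either. Use the same base throughout, since on dilute nutrient agar glucose promotes clearing in some strains.

Search the whole genome. Glucose might repress production of acids or calcium chelators, but that explanation is too uncertain to narrow your gene list.

Run the primary association on the sugar-free scores, correcting for relatedness, and a secondary one on clearing under either condition.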